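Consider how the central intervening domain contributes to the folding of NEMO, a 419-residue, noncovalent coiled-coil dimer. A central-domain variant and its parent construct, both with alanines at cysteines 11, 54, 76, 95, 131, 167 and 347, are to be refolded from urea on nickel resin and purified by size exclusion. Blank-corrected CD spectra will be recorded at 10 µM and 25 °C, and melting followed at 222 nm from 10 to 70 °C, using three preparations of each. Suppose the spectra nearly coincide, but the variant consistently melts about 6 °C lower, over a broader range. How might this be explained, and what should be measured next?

Let's start with what each measurement sees. The spectrum averages helix over 419 residues, so disordering ten would change the signal by only a few percent, comparable to our concentration error. The melt reports how firmly that helix is held together. If we take a rough unfolding enthalpy of 250 kJ per mole of dimer and a midpoint near 315 K, a 6 °C drop corresponds to about 5 kJ/mol. A few lost contacts could do that, although the broadening makes this two-state estimate crude.

Could we simply have less dimer-competent variant after refolding? With those numbers, halving the concentration lowers the midpoint by about 2 °C, so we would need roughly a sixfold shortfall. Matching spectra and size-exclusion purification make that implausible.

Could heating outrun equilibration? At 10 µM, a rough association rate constant of 10⁵ per molar per second lets chains pair in about a second, whereas a typical ramp takes ten minutes or more to cross the transition. Slow aggregation could still distort the curves, so we should check recovery on cooling, but nothing yet points to it.

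We might also wonder about the alanine substitutions and zinc lost during refolding. Both constructs share that background, and the zinc finger contributes little helix, so neither readily explains the difference. Our conclusion does apply to a dimer lacking those seven cysteines.

Our likeliest explanation is that the variant keeps nearly the same helical content but has weaker packing or coupling through the central domain, so its regions melt earlier and less cooperatively. Next we should run heating and cooling curves at roughly 2, 10 and 30 µM, and measure association by sedimentation equilibrium or SEC-MALS. A concentration-dependent midpoint would tie melting to dissociation, while a fixed early shoulder would suggest local unfolding within the dimer. Hydrogen–deuterium exchange or limited proteolysis could then locate the loosened region.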